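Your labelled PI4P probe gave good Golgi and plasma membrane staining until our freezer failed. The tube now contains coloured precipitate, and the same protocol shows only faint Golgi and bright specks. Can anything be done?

You may be able to rescue some, but replacement is the dependable fix. The probe has almost certainly aggregated on thawing: the coloured precipitate is labelled protein, the specks are aggregates, and too little active probe remains to stain properly.

Spin the tube at 16,000 to 20,000 g for 15 minutes at 4°C and move the supernatant to a low-binding tube. Don't vortex or sonicate the pellet back in, as that won't restore binding. If the supernatant has almost no dye absorbance, stop there. Otherwise, run a little on a gel and check for a full-length fluorescent band, since colour alone could be free dye or fragments.

Try it on spare cells at one, two and four times your usual amount, beside an unaffected aliquot if you can find one. If both pools return without specks, confirm that a PI4KA inhibitor, such as 100 nM GSK-A1 for 30 minutes before fixation, strongly reduces the surface signal. It is then usable with fresh controls, but don't compare intensities with earlier experiments.

If the surface stays blank, you need a fresh batch, and transfected GFP-P4M can bridge the gap. Snap-freeze the replacement in single-use aliquots with about 10% glycerol, and split them between two −80°C freezers.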